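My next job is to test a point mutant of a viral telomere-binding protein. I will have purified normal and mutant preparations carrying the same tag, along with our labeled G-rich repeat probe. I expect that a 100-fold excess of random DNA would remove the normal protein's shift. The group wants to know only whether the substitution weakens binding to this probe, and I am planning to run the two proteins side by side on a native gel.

The random competitor gives me a moment's pause. It would matter if I meant to call the protein nonspecific, because human herpesvirus 6B U94 loses its shift that way and still shows a sequence preference when measured directly under other conditions. For that claim I would need affinities for both strands, the duplex and scrambled controls. But I have been asked to compare two proteins on one DNA. Equal amounts on the same gel answer that, however selective either protein is.

First, I will measure both protein concentrations in the same way and check purity and integrity on a stained denaturing gel. An underloaded or degraded mutant would look like a weak binder.

Second, I will make matching twofold dilutions of the two proteins, evening out the storage buffer across tubes. I want several points where the normal protein shifts only part of the probe, since saturation could hide a difference.

Third, I will add the same small amount of probe to every tube from one master mix and incubate them all for the same time at the same temperature. A tube without protein will mark the free probe, and one with the tag alone will show whether the tag contributes.

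Fourth, I will load both series on one native gel and image it without saturating the detector. For each lane I will divide the bound signal by the sum of bound and free signals.

Finally, I will repeat the experiment with fresh dilutions and compare the fractions bound at equal protein concentrations. If the mutant consistently shifts less, I can report that the substitution weakens binding to this probe under these conditions.

None of this requires extra oligonucleotides or another instrument, so I am going ahead with the side-by-side gel.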